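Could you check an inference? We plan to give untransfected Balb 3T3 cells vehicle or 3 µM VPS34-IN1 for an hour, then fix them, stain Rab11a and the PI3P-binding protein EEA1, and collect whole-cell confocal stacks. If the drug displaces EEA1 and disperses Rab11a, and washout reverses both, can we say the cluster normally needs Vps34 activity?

You won't mistake a cluster hidden under the nucleus for a lost one, because you have stacks. You do rely on a lipid-binding marker in every group, and markers added to living cells can compete for their targets and spoil the baseline. Expressed 2xFYVE does this, scattering Rab11a like your inhibitor, with neither normal transferrin release nor dimness guaranteeing otherwise.

That requires extra binding protein, however, and your EEA1 is the cells' own, detected after fixation. Your vehicle group shows the unperturbed compartment.

So yes, that result would support your conclusion. Go ahead, compare juxtanuclear Rab11a fractions, and allow about 30 minutes of washout for the cluster to return.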